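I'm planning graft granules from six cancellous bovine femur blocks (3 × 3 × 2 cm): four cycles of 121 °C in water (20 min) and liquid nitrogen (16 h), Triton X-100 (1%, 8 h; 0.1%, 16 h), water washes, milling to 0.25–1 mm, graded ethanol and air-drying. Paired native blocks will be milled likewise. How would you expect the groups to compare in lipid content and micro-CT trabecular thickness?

I'll start with a fat droplet in the middle of a block, about a centimetre from the surface. As the water heats, it melts, its adipocyte ruptures, and it can escape through the connected marrow spaces. Liquid nitrogen freezes whatever remains and cracks the surrounding tissue, and the next heating releases more. Triton then removes membranes and some exposed fat, although it handles bulk solid fat poorly. Could the core stay greasy? Some fat probably survives, but milling exposes it before the ethanol washes, which remove a further portion. Native marrow is so fatty that most of it would have to remain to erase the difference, which is unlikely after four rounds of rendering.

Next I'll follow a trabecula. Its collagen partly denatures at 121 °C and some leaches out as gelatin, but its mineral is stable at that temperature and barely soluble in water, Triton or ethanol. Micro-CT mainly sees that mineral. Drying might shrink the strut by a few percent, which on a rough thickness of 150 to 250 µm is about a voxel or less in a typical scan.

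Then it reaches the mill, more brittle than its native counterpart. Could it break differently enough to look thinner? The granules are only one to several strut widths across, so both groups lose their network and read somewhat thinner than intact bone. However, struts mostly snap across their length and keep their width, so with the same sieve fraction I'd expect only a small difference between groups.

I therefore expect markedly less lipid in the treated granules, though not zero, and similar trabecular thickness. I'd express lipid per dry mass and scan both groups with the same threshold and voxels of about 10 µm or smaller. Similar thickness would show that the mineral struts survived, without establishing that their collagen or strength did.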